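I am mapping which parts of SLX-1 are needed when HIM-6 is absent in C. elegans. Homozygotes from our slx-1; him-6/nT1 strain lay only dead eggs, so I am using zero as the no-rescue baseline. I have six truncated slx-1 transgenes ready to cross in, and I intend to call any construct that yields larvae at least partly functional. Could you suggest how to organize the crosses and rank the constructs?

Rebuild the baseline first, because this double mutant can produce larvae without any transgene. Its apparent viability depends on the parents' balancer: expect none through nT1, but around 15–20% through hT2. Your rule could therefore credit an inactive construct with rescue.

Put each transgene into slx-1/hT2; him-6. Score hatching from first-generation homozygotes lacking hT2, including no-transgene and full-length controls derived identically. Rank constructs by their improvement over the no-transgene control. Evidence for this unexplained balancer effect is limited, so verify your baseline by growing a genotyped, unbalanced line and testing a second allele.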